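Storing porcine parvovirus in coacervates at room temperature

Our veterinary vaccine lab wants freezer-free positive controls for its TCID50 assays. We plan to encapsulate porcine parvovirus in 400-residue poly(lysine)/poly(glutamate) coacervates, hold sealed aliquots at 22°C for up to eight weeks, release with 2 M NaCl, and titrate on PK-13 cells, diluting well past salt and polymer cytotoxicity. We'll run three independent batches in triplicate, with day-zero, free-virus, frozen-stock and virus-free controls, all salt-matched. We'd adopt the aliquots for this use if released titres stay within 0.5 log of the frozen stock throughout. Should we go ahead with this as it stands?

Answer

Your half-log margin is the first thing I would look at, because a single TCID50 titration commonly wanders by 0.2 to 0.3 log. Triplicates bring the uncertainty on a difference from frozen stock to about 0.2 log per batch, and three batches tighten the overall comparison further. A borderline loss could be ambiguous, but you should readily distinguish a stable preparation from one that has dropped tenfold.

The release step sounds harsh, although porcine parvovirus has no envelope and its compact capsid tolerates concentrated salt well. A hundredfold dilution reduces 2 M NaCl to an extra 20 mM, and a stock of around a million infectious doses per millilitre would still leave several logs of measurable range. Your virus-free controls will show where polymer or salt damage stops, so dead PK-13 cells should not be mistaken for infection.

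Recovery deserves a little more thought. Long lysine and glutamate chains can form stubborn solids when both are homochiral, and even a properly liquid coacervate can reassociate as salt is diluted, potentially trapping virus. However, about two thirds of the infectivity would have to disappear to use up your whole margin. A loss that large would be apparent against salt-matched free virus on day zero, before you had spent eight weeks waiting. Any later hardening would lower the released titre, which is exactly what you are judging.

Finally, this virus is hardy enough that unencapsulated aliquots may also survive eight weeks at 22°C with little loss. That would undermine an experiment meant to prove that coacervates protect it. Your decision only requires room-temperature aliquots to match frozen stock, and that comparison holds whatever the reason for their survival. If the free-virus arm passes too, you will have found an even simpler option at no extra cost.

So yes, run it unchanged. Whether the formulation will pass remains open, but I think it highly likely that this design will give you a sound basis for adopting or rejecting it.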